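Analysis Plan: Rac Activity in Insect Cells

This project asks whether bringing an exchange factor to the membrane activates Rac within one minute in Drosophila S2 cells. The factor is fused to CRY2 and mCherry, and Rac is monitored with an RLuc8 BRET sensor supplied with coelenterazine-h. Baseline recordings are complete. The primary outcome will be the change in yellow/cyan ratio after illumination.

We will stimulate off CRY2's absorption peak, with a single 100 ms flash at 490 nm, filtered to exclude wavelengths near 440 nm. Those wavelengths can reversibly depress RLuc8/coelenterazine-h output, especially cyan, inflating the ratio for up to roughly two minutes. That would imitate Rac activation throughout our outcome window.

Because these settings may not transfer to insect cells, we will verify activation by mCherry translocation. A ratio increase will count as signaling only if identically flashed cells with sensor and substrate, but without CRY2, remain at baseline.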